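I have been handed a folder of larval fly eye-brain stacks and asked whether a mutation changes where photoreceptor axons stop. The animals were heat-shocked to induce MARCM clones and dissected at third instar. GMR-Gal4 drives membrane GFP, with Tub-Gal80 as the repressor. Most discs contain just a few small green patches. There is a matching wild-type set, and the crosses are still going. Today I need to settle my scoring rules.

One bundle should glow in these preparations even without a clone, because Bolwig's nerve expresses GFP despite Gal80. If I simply count everything green, I will record it as an R8 axon or an overshoot in every hemisphere. With so few clones, that could swamp the phenotype.

My first job in each stack is therefore to set that nerve aside. I can recognize it by its course from the mouth hook region, across the disc and down the stalk to the larval optic neuropil, with no cell bodies in the disc. If I cannot find it, I should check for tearing, a shallow stack or a missing driver or reporter.

Any other axon earns a count only when I can follow it back to a green disc cell. I will assign cell types by markers and treat the wild-type set identically.

The labeling is thinly documented and unexplained, so I want to see it in unshocked larvae carrying all the transgenes. GFP-negative siblings would show only autofluorescence. Wherever the disc has no labeled cells, my rules must return zero axons.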